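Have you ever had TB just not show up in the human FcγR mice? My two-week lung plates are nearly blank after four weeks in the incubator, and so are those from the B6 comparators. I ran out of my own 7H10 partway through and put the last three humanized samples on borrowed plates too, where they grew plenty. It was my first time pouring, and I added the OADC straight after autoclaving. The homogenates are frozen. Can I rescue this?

Yes, you can very probably rescue it, because this looks like your plates. Adding OADC to hot agar destroys its catalase and denatures the protective albumin. Growth on borrowed plates shows that those mice were infected, and the blank B6 plates fit a medium problem too.

1. Keep the homogenates frozen until you have proven plates. Borrow or buy some, and discard your unused batch.
2. When you repour, autoclave 7H10 with 0.5% glycerol, cool it to 50 to 55°C in a water bath, and add room-temperature OADC to 10%. Store plates in the dark and test them against a good batch with a known culture. If they still fail, check the recipe, OADC lot and any antibiotics.
3. Thaw each homogenate once, mix well and plate 100 µL in duplicate, from neat to 1:10,000, diluting in PBS with 0.05% Tween 80.
4. Include the three samples that grew, since their fresh and frozen counts will estimate the freezing loss.
5. Count at three to four weeks, and keep sparse plates bagged until six to eight.

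Compare groups using only the replated counts, and report that they came from frozen material. Don't use late colonies on the original plates, as they will undercount. If recovery is poor, MGIT time to positivity or genome qPCR can still give relative burdens, so set some homogenate aside.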